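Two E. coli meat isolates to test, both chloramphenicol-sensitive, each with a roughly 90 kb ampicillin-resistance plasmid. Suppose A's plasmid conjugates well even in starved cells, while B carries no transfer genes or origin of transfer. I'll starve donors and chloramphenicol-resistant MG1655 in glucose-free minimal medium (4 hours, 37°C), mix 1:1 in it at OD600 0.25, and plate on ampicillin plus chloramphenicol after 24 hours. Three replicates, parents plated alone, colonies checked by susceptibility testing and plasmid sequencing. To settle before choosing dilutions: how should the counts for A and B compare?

The comparison depends on whether B has any other way to give you doubly resistant colonies. Without an origin of transfer, its plasmid can't be mobilised in the ordinary way, even if the isolate carries a helper plasmid. Dead donors will release some DNA, so transformation is worth considering, but MG1655 is not appreciably naturally competent under these conditions. You have no cold calcium treatment, heat shock or electroporation, and an intact 90 kb plasmid enters poorly even with those aids. To blur the comparison, uptake would have to approach the frequency of efficient conjugation, and it should fall many orders of magnitude short. DNase in a parallel mating would test this if B surprised you.

The other possibility is growth without plasmid acquisition. Spontaneous resistant mutants should be rare and would appear on your parent-only plates. On heavily loaded mixed plates, donor beta-lactamase can also destroy enough ampicillin to allow a haze or small colonies of recipients, which the parent-only plates would miss. This fades with dilution, and those cells will fail restreaking and your susceptibility test, so it won't affect confirmed counts.

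A should therefore give plenty of transconjugants, while B should give none, or an occasional background colony. Your mixture holds roughly 10^8 cells of each parent per mL. As an illustration, frequencies of 10^-5 to 10^-2 per recipient would give about 100 to 100,000 colonies from 100 µL undiluted, so plate A from neat through 10^-4 on the first run. Plate B and the parent controls neat, with a tenfold dilution of B in case of haze. Count viable donors and recipients at 24 hours using roughly 10^-5 and 10^-6 dilutions, and report a blank B as below the detection limit, about 10 per mL for a single 100 µL plate.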